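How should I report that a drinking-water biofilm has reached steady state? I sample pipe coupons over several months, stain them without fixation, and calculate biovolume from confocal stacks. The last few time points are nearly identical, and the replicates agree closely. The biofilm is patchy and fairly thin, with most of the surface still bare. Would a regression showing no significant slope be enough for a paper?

No, because flat biovolume is inconclusive by itself. Clusters can stain as shells even at roughly 10% coverage and heights below 80 µm. Their interiors go uncounted, which can conceal a severalfold increase in cells. Replicates agree because they share that bias.

Do these things before fitting anything.

1. Look through the largest clusters in XZ and YZ at every time point, since projections conceal dark centers.
2. Divide each new coupon and image one piece. Sonicate the other for about three minutes in filtered, dechlorinated water, scrape it, rinse it and combine the liquids.
3. Run flow cytometry with SYBR Green I for total cells, adding propidium iodide for intact cells. Multiply concentration by combined volume and divide by sampled area.

Rising counts alongside hollow clusters point to continued accumulation, so report the count trend and treat biovolume as a lower bound. Poor dye penetration is the likely cause, though images alone cannot prove it. See whether stronger staining brightens the centers. If clusters are solid and counts also level off, your claim has support.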